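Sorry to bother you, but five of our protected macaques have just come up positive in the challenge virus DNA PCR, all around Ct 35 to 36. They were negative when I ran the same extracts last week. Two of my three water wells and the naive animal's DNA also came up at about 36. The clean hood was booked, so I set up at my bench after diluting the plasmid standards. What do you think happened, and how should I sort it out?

This is almost certainly plasmid carryover from diluting the standards. Your water and naive DNA came up at the same Ct as the macaques, and those extracts were negative last week. The run is invalid, so record it that way and leave the animals' status unchanged.

Discard the water, master mix and primer and probe aliquots you opened. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.

Wait for the clean hood, and use a fresh coat, filter tips and pipettes that have never handled plasmid. First run eight or so water wells with fresh reagents. If any amplify, replace the remaining stocks. If they're clean, repeat the five samples in triplicate with naive DNA and interspersed waters, adding the standards last in another area.

Should the macaque or naive extracts still come up while the waters stay negative, those tubes probably caught plasmid while open. Re-extract from stored blood or tissue with an extraction blank. A PCR for a viral region outside the plasmid insert will separate plasmid from real virus, and only a reproducible signal in fresh extracts would make me reconsider protection.

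For next time, freeze single-use aliquots of the standards so you needn't open concentrated plasmid on a setup day.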